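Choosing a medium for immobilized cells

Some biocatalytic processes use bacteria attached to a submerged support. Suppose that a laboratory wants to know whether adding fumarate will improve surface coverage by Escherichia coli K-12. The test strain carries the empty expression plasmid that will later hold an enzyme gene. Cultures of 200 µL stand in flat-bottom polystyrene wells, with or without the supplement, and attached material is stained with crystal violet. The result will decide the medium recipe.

Most workers would begin by dissolving all the dye and comparing averages. However, fumarate supports anaerobic respiration, so its benefit may be confined to the bottom. The extract also contains the ring formed at the surface, which an empty plasmid can enlarge. If that ring holds four fifths of the untreated signal and stays constant, doubling the bottom film adds just a fifth to the total.

Two precautions matter most. Grow the plasmid-free host under both conditions, because the vector effect is known from Shewanella and must be checked in other species. Also photograph and score bottoms and rings individually while the stain is still dry.

Where rings dominate, try sequential extraction. Rest 50 µL of 30% acetic acid on the bottom, covered and unshaken, for 15 minutes, then remove it and dilute it to 100 µL. Dissolve the ring in 250 µL for another 15 minutes. Read 100 µL of each at 590 nm and calculate (absorbance − blank) × dilution factor × extraction volume.

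Because this procedure is untested, confirm that it strips only the bottom and that the fractions add up to undivided wells. Failing that, measure the bottom by imaging.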